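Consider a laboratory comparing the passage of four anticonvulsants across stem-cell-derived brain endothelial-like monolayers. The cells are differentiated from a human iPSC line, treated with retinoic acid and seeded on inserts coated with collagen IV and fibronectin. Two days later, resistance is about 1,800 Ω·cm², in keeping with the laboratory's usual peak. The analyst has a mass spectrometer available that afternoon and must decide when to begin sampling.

Run the assay that afternoon, on the established two-day schedule. Many human iPSC-derived barriers are tightest at about this time, and these inserts have reached their customary maximum.

A longer wait is needed when brain endothelial-like cells are made from mouse embryonic stem cells through mesoderm. Those cultures require about a week of daily feeding, and early sampling overstates permeability because the layer still leaks. The cells here are human, so the mouse timetable does not apply, and postponement could let their resistance decline.

Add each drug to the donor chamber and collect timed receiver samples. Include a non-transported marker of comparable size and a set of coated inserts without cells. Obtain the apparent permeability from Papp = (dQ/dt)/(A × C₀), in which dQ/dt is the rate of accumulation in the receiver, A is the membrane area and C₀ is the donor concentration. The monolayer's own permeability, Pe, follows from 1/Pe = 1/Papp − 1/Pblank. Compare the drugs by Pe, treating the order as provisional until it is confirmed in vivo.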